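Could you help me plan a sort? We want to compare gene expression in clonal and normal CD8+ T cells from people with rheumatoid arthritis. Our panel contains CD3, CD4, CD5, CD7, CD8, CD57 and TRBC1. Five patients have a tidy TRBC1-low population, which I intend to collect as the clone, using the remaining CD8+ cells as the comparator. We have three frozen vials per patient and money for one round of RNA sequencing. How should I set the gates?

Spend one vial per patient establishing that there is a clone to collect. A low-intensity population is a frequent artefact when TRBC1 is the only isoform stained, including in people without malignancy. Your proposed gate could leave you comparing two polyclonal fractions, so regard all five patients as indeterminate for now.

1. Add TRBC2 and a γδ exclusion marker to the existing tube.
2. Find candidate populations without using either TRBC channel, for example CD8+ CD57+ cells with reduced CD5.
3. Record at least 200 events from each candidate and divide the TRBC2-positive count by the TRBC1-positive count. Values under 0.18 or over 5.7 show restriction. The other T cells should split cleanly in two.
4. Where surface staining remains weak, check cytoplasmic staining on a separate aliquot, keeping the cells for sequencing unfixed.
5. Sort only confirmed populations, using their defining phenotype. Choose comparator cells that are phenotypically similar but contain both isoforms.

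If a patient has no distinct phenotype to gate, seek independent evidence from Vβ analysis before paying for libraries.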